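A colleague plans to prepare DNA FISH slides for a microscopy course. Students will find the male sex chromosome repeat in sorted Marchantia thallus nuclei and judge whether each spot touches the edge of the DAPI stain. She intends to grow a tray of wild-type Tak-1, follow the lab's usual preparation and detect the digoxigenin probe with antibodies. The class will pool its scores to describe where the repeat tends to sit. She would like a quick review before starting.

The plan is sound. The one thing I looked for was whether any slides would carry nuclei from the NMCP mutant. In that background, ordinary formaldehyde fixation conceals this repeat, and students could mistake an empty nucleus for loss of the DNA. A class comparing mutant with wild type would need both fixed in 0.1% formaldehyde.

Her tray will contain only Tak-1. The repeat is readily detected in those nuclei after routine fixation, and its preference for the periphery is the same as with the lighter treatment. Changing the concentration or adding a pilot series would cost preparation time without altering the lesson.

The normal precautions are enough. She should inspect one slide before the course and include a no-probe slide so that students can recognize background. The class should agree on what counts as touching the edge, score only intact nuclei and note how many have a spot.

I recommend that she make the slides with her usual fixation, as proposed.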